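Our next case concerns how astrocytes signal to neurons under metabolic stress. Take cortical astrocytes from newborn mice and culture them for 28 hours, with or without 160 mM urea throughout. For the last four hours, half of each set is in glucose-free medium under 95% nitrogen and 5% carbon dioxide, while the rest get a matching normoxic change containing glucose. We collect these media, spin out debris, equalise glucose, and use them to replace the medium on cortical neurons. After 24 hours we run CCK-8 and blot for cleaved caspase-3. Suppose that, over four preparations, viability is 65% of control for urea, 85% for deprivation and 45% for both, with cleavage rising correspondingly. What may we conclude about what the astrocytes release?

The tempting reading is that urea and deprivation together make astrocytes release something neurotoxic. If that proved wrong despite well-behaved controls, I would look first at the medium transfer. Urea is present throughout, including the final four hours of conditioning. Astrocytes don't appreciably break it down, and neither spinning nor equalising glucose removes it. The neurons in both urea arms therefore spend 24 hours in roughly 160 mM urea, and no control separates that exposure from anything secreted.

Could it account for a 35% loss of signal? Urea crosses membranes, so the osmotic shock should be transient, but this is roughly twenty times the normal plasma concentration and beyond even most severe uraemia. It can stress cells directly and slowly generates cyanate, which carbamylates proteins. I think direct injury could well explain much or all of the loss. Cleaved caspase-3 supports real apoptosis, but says nothing about what triggered it.

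Does the combined treatment rescue the argument? Independent effects would leave 0.65 × 0.85, or about 55% viability, against the observed 45%. Even if that modest gap is real, neurons stressed by urea may simply cope worse with medium from deprived astrocytes. Urea need not have changed secretion at all. The 85% with deprivation alone escapes the carryover problem, although it could reflect depleted nutrients or less trophic support as readily as a harmful factor.

I can conclude that these media injure neurons, but not that urea makes astrocytes release anything harmful, because transferred urea is the leading explanation for those arms. I would run cell-free media through all four conditions, and add 160 mM urea after collection to media from untreated and deprivation-only astrocytes. If those additions reproduce about 65% and 45%, carryover is sufficient. Only toxicity beyond the urea-matched controls would suggest that urea changes what astrocytes release.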